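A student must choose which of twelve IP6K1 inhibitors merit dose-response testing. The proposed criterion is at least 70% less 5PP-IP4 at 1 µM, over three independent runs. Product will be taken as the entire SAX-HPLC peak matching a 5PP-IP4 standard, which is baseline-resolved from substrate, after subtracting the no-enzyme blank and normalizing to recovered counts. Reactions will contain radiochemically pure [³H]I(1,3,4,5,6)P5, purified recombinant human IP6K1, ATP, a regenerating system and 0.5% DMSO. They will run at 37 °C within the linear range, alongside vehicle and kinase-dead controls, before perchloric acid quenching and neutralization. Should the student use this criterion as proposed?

The number deciding each compound's fate is product with inhibitor divided by product with vehicle, so I want to know what else separates those two tubes. Enzyme, substrate, ATP, temperature and DMSO are shared. Perchloric acid can hydrolyze some pyrophosphate product, but the same workup should remove about the same fraction from both, leaving the ratio intact. Normalizing to recovered counts handles variable sample recovery.

Could a compound alter detection itself? At 1 µM, followed by chromatographic separation, it is very unlikely to quench scintillation appreciably in just the product fractions. Substrate tailing could disguise strong inhibition, but the peaks are baseline-resolved, the substrate is radiochemically pure, and the blank is subtracted. The kinase-dead control addresses product made by a contaminating activity.

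The match to the standard deserves a thought, since SAX retention may not distinguish every PP-IP4 positional isomer. If the peak included another isomer made by IP6K1, that would matter for a structural assignment. Here the entire peak is integrated in both tubes, and its decline still reports less kinase activity. Substantial onward phosphorylation or substrate depletion could distort the comparison, because the vehicle reaction runs further, but working in the linear range argues against either.

A compound might also inhibit the regenerating enzyme. However, ATP is supplied directly, and with limited turnover, losing regeneration is an improbable route to a 70% fall in product. I would not add a counterscreen for that at this stage. Apparent potency will depend on the ATP concentration and may differ with IP6 as substrate, but all twelve compounds face the same conditions, and the claim is only that some deserve a full curve.

For a simple inhibition curve, 70% at 1 µM corresponds to an IC50 of roughly 0.4 µM, which is a reasonable bar for that investment. Three independent runs limit the influence of a stray result, and the dose-response work will sort out potency among those that pass. The student should use the criterion as proposed.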